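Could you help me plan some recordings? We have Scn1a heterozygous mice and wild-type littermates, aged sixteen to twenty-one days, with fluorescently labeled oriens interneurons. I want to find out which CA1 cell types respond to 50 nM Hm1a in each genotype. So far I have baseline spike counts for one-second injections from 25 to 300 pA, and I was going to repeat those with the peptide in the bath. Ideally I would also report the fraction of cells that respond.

Make your main measurement the change in spike probability at a fixed synaptic stimulus. Long injections can show nothing in responsive cells, probably because they bypass dendritic amplification, whereas an input that succeeds half the time exposes a shift of a few millivolts.

1. Prepare angled parasagittal slices and leave out synaptic blockers. Keep cells near −60 mV in whole-cell current clamp with at most 50 pA.
2. Place a stimulating electrode on the Schaffer collaterals. These reach oriens cells through pyramidal cells, so use the alveus when you want to bypass that relay.
3. Tune each cell to four to six spikes from ten shocks at 1 Hz.
4. Add Hm1a and repeat without touching the intensity. This is the step that matters most. Interleave time-matched vehicle recordings, and track the fiber volley and field EPSP slope for altered input.
5. Only then restore 50% firing and divide the new intensity by the original. Values below one indicate increased excitability.
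6. Compare thresholds at matched probability, using the voltage where dV/dt reaches 10 mV/ms. Expect roughly 3 mV of hyperpolarization in alveus-driven interneurons.
7. Check threshold with 10 ms rheobase pulses before and during the drug, remembering that these can miss genotype differences.

Expect interneuron probability to climb by around 0.3. Wild-type pyramidal cells should also rise despite intact inhibition, and may need only half the original stimulus. Mutant interneurons may respond normally while mutant pyramidal cells show no rise, so do not read responses as NaV1.1 abundance. Other sodium channel subtypes may contribute.

Your responder fraction needs more trials. For probabilities p1 before and p2 after, with n independent trials each, the standard error is sqrt[(p1(1−p1) + p2(1−p2))/n], or about 0.22 at ten and 0.10 at fifty. Collect fifty, and count only changes exceeding both two standard errors and your vehicle range. That criterion is sensible but has not been validated.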